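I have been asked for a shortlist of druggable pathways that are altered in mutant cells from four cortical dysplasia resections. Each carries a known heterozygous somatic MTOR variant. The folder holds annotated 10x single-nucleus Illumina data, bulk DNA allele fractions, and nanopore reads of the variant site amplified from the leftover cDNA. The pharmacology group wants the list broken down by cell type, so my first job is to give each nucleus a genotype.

A quick barcode match and consensus could label far too many nuclei mutant, and I would be proposing drugs for unaffected cell types. I therefore need a second, strict call set, keeping only molecules whose barcode and UMI also appear under MTOR in the Illumina data. That set alone will decide which types carry the variant. Inside those types, I can rank pathways using the larger, barcode-only set, checking that strict calls agree in direction. Labs dispute whether microglia are carriers, so any that remain mutant under strict calling get a DNA check before I drop them.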